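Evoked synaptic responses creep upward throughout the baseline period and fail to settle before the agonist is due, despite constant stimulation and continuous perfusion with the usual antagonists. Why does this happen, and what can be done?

Most often, the slice is still equilibrating to the recording chamber. In rough order of likelihood, I'd consider these causes:

1. Recovery or bath conditions are still changing. Rest slices for at least an hour, then allow 20 to 30 minutes in the chamber with antagonists present. Keep temperature, fluid level and flow (2 to 3 ml/min) steady.

2. Stimulation is causing potentiation, especially with inhibition blocked. Stimulate every 20 to 30 seconds at 30 to 50% of maximum, and wait after input-output curves.

3. In whole-cell recordings, access is improving or the internal is still dialysing. Track series resistance and allow 10 to 15 minutes for caesium or chloride to equilibrate.

4. The stimulating electrode is recruiting more fibres. Anchor the slice, secure the electrode and use constant current.

To separate these, pause stimulation for five minutes. Growth that continues through the pause suggests equilibration or drift, while growth that stops implicates stimulation. A growing fibre volley points to recruitment, and falling series resistance points to access.

Apply agonist only once a preset criterion is met, such as under 5% drift over ten minutes. If creep persists, interleave time-matched vehicle controls and compare against those, since extrapolating the baseline can distort the effect.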